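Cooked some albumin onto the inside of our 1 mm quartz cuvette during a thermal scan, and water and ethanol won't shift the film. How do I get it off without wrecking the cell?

Soak it in warm 2% Hellmanex III or a similar alkaline cuvette cleaner, which usually lifts baked protein. Skip further ethanol, since it tends to fix the film in place.

Fill the cell using a gel-loading tip and leave it at about 35°C for 30 to 40 minutes, pipetting up and down occasionally. Rinse at least ten times with purified water, because a 1 mm cell holds on to detergent. If the film is thinning, repeat.

If it survives that, there are two good next steps:

- Digest it with about 1 mg/mL pepsin in 10 mM HCl at 37°C for a few hours or overnight. Proteinase K at 0.1 mg/mL in Tris at pH 8 with 0.5% SDS also works. Follow either with detergent to remove the enzyme.
- For the last stubborn residue, use roughly 2 M nitric acid for an hour or two, unstoppered in a fume hood, with suitable gloves and goggles. First confirm that the cell is fused rather than glued, and rinse out all ethanol, which can react violently with nitric acid. Keep the waste away from organics.

Avoid sonicating, scraping with needles or wire, and sudden temperature changes, since thin cells scratch and crack easily. Hydrofluoric acid, base baths and hot concentrated alkali etch quartz, and even Hellmanex shouldn't be left in hot for hours or allowed to dry on.

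To confirm it's clean, fill it with water and scan from 190 to 320 nm against an old blank or a good cell. Residual protein shows most clearly as extra absorbance below 230 nm, or as a negative CD signal around 210 to 220 nm. Water should also drain evenly without beading.

After future scans, wash the cell as soon as it has cooled, before anything dries. Using less albumin and stopping just after you have enough unfolded baseline will also reduce the deposit.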